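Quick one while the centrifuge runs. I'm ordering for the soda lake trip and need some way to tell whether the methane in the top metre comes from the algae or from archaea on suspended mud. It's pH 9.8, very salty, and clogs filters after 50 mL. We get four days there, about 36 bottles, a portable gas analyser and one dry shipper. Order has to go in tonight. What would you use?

I'd separate mud from algae by settling, run light and dark incubations, and bring pellets home for mcrA transcripts. I'd leave BES off the order. It can inhibit incompletely, and in lit, oxic fresh water it can itself stimulate methane production. If that also happens in soda brine, even an unchanged rate could hide active archaea.

Order 160 mL serum bottles, butyl stoppers, crimps and a crimper, gas-tight syringes, stopcocks, needles, foil, zero air and a methane standard. Add an optical oxygen probe, a small portable centrifuge with tubes, cryovials and a soil RNA/DNA kit. Get hydrophobic filters and an injection loop for the analyser, since brine will damage it.

Use 24 bottles for whole water, an algae-rich fraction, a mud-enriched fraction and spun, boiled lake water, each light and dark in triplicate. Keep six for time zeros and six as spares. Try settling for an hour or two on day one, or spin gently if the mud stays up. Buoyant cyanobacteria can simply be skimmed. Equilibrate everything with air to lower the methane background, then incubate 120 mL per bottle at about 30 cm, reading at dawn, midday, dusk and the next dawn. Replace the gas you withdraw and correct for dilution and salinity.

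Production that follows chlorophyll and light points to algae or their associated bacteria. Production that follows mud, persists in darkness and comes with mcrA transcripts points to archaea. Check final oxygen, because dark bottles that go anoxic will exaggerate their role. Freeze pellets from every fraction in the dry shipper for RNA, chlorophyll and mineral mass, which avoids filtering.

If the fractions won't separate, use carbon-13 bicarbonate and methanol in separate bottles as supporting evidence, provided you have isotope analysis at home. The huge carbonate pool makes bicarbonate labelling expensive. Pack Exetainers either way, and take a depth profile, since surface methane may simply come from the bed. Don't preserve with acid, as this water will release enough CO2 to burst a sealed bottle.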